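Capillary electrophoresis is used to find how much nucleic acid remains outside lipid nanoparticles. Under settings suited to mRNA, however, free plasmid DNA reaches the detector together with the stained particles. Integrating that combined peak overstates the free DNA.

Gel assays of reverse transcriptase switching also overcount. Products of the length expected from a jump to a new template can come from jumps between copies of the original one. Each method collects unlike molecules in one window and attributes them all to its target.

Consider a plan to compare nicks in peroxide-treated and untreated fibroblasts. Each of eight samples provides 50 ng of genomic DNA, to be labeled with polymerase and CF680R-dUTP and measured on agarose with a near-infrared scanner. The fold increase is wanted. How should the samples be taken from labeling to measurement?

The genomic band is another such window, open to anything of matching mobility. Labeled DNA is the target, and the counterparts of the particles and stray products are fluorescent impurities in the dye stock, which comigrate with it. Direct loading would overstate incorporation and understate the fold increase.

Here there is no need to change the electrophoresis or sequence anything. Stop the reactions and pass each through a P30 gel-filtration spin column, along with no-DNA and no-polymerase controls. Measure the recovered DNA, then load. Confirm that the controls are nearly blank, subtract the no-polymerase intensity, and divide by the DNA in each band before taking the ratio.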